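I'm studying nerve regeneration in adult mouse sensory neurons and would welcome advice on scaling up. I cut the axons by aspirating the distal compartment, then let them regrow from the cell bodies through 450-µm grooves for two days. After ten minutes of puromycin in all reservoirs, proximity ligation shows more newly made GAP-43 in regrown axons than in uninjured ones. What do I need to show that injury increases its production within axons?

Repeat the comparison with puromycin in the distal compartment alone before you scale up. Your regrown axons are attached to cell bodies, which raise GAP-43 production after injury. Cargo moving at 0.75 µm/s would clear your grooves during the pulse, so greater export could mimic greater local synthesis.

For both injured and uninjured cultures, prepare three sets of chambers: distal puromycin (A), somatic puromycin (S), and distal inhibitor followed by distal puromycin (B). Keep the dosed reservoirs less full, time the pulses identically and fix immediately. Photograph both sides. Cell bodies must be essentially dark in A and labelled in S.

Score axonal puncta per tubulin-positive area at the same distances, then test whether A − B rises with injury across independent preparations. Confirm that a day of distal GAP-43 siRNA lowers the signal.

Report (S − B)/(A − B) separately for each group, since injury may alter crossover, but don't deduct S from A. The evidence for crossover is slim and concerns a different kind of protein, so let your S chambers tell you its size.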